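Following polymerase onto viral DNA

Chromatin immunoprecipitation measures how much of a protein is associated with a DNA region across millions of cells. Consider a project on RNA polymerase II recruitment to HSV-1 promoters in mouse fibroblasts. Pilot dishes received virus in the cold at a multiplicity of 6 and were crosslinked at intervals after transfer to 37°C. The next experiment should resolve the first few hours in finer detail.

Warm the cold-bound cultures quickly to 39°C and maintain that temperature until crosslinking, treating mocks identically. This change does most to compress the start of viral expression. Use about 20 infectious units per cell too, since dose influences timing even once virtually all cells are infected. Closer sampling or stricter entry control would still pool different stages, because much of the variable delay seems to originate within the nucleus. The benefit rests largely on a heat-sensitive reporter in Vero cells; verify it by imaging a native viral gene's onset in fibroblasts at 37°C and 39°C.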